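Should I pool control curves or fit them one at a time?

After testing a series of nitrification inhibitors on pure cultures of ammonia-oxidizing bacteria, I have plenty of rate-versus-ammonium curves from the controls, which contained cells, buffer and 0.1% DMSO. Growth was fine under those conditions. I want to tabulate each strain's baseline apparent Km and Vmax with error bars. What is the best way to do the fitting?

Fit them one at a time, but the bigger issue is that your baseline may already be inhibited. That much DMSO can take roughly 10% to a third off both Km and Vmax while the cultures grow happily. Nitrosomonas europaea looks less sensitive than Nitrosospira multiformis. Error bars only describe precision, so they won't expose the shift.

Not every lab sees the same response, so test yours:

1. Wash about four independent cultures per strain, and assay each with and without 0.1% DMSO.
2. Keep pH and temperature matched, and extend the ammonium range to the plateau, where the difference shows most.
3. Fit each curve and form within-culture ratios, with DMSO on top, for each parameter. Vmax/Km alone can miss the change.
4. Exponentiate mean ± t × SD/√n of the log ratios to get 95% intervals.

Your old controls qualify only if both intervals fit within the error you can accept. A nonsignificant test is not enough. Tabulate the solvent-free means and intervals, and say whether Km means total ammonium or free ammonia.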